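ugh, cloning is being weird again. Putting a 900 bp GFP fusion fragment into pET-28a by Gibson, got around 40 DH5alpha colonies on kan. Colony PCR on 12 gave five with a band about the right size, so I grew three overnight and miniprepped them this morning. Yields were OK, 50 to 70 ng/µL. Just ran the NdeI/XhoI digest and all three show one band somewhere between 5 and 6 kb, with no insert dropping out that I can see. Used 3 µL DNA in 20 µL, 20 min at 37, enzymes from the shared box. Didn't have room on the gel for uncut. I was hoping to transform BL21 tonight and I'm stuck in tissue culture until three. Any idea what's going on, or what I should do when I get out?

My best bet is that the digest hasn't given you a readable answer yet, so keep the clones. Empty pET-28a is about 5.4 kb and your construct cut once would be about 6.2 kb, which are easy to confuse on a short gel.

One enzyme may have failed, with NdeI the usual suspect, or your Gibson design may have removed a site. Check the map for that first. Empty vector is the next possibility, since colony PCR with two insert primers can amplify leftover assembly DNA from the plate. It's much less likely if you used a vector primer. You could also be missing a faint insert, as your whole digest would release only about 25 ng.

At three, digest about 500 ng (8 to 10 µL) of each in 30 µL with 1 µL of each enzyme, preferably from other tubes, for an hour at 37°C. Cut parent vector with each enzyme separately to test them and provide a size reference. Meanwhile, run 25 cycles of PCR on about 1 ng of each miniprep with T7 promoter and terminator primers. Run everything on 1% agarose, loading as much digest as fits, with an uncut lane.

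Expect roughly 1.2 kb from the PCR with insert and 300 to 360 bp without. Either the larger product or a 900 bp dropout is enough to transform BL21(DE3) tonight, and you should know by about six. If time runs out, transform 1 µL of all three anyway and choose tomorrow, then sequence the keeper before trusting its expression.

If all three are empty, start overnights of your other two positives and screen more colonies with the T7 pair. Should those fail too, redo the assembly with gel-purified backbone (DpnI-treated if made by PCR) and a backbone-only control.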